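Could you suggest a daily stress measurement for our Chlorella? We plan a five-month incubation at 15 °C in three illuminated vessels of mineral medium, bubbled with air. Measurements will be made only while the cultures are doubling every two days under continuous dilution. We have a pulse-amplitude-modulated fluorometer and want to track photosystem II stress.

Your plan resembles those in which a quick sign of readiness is trusted after months of incubation. Such a sign misleads when it survives the failure of later steps. Long-stored glacier algae, for example, can keep an Fv/Fm around 0.5 without measurable electron transport, and need a light curve before anyone calls them active.

That mistake requires cells whose electron flow might have stopped. Yours will be doubling in mineral medium, with light as their energy source, which they cannot do without photosynthetic electron transport.

So use Fv/Fm in the ordinary way. Sample at the same hour each day, dark-adapt for a fixed period, say fifteen minutes, and calculate (Fm − Fo)/Fm. Follow each vessel against its own baseline, and read a sustained fall as a sign of stress.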